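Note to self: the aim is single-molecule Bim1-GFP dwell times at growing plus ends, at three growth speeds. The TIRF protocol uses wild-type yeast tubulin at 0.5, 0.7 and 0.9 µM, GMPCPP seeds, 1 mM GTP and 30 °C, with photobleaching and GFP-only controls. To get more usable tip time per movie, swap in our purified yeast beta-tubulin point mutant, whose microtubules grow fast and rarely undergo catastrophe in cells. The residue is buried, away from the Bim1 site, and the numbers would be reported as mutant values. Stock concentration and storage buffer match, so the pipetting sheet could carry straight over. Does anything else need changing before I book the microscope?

The mutant's fast growth and rare catastrophes were seen in cells, where tubulin supply, polymerases and other regulators all shape the behavior. With purified protein, the same phenotype could reflect stronger tubulin contacts or a lattice that responds differently to GTP hydrolysis. Matching stock concentration and buffer ensures that the pipetting sheet delivers the same concentrations, but says nothing about what the mutant will do at them.

The main risk is that the mutation lowers the concentration needed for assembly and nucleation. The range of 0.5 to 0.9 µM was chosen so that wild-type tubulin elongates from seeds with little assembly elsewhere. A mutant that assembles much more readily could nucleate spontaneously throughout that range. Free microtubules and oligomers would then consume tubulin, bind Bim1 and clutter the field, so the three nominal concentrations might not give three steady, distinct speeds. Rare catastrophe would compound this by returning little tubulin to solution. The swap could therefore yield less usable tip time, and neither the photobleaching nor the GFP-only control addresses that.

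A buried residue can also alter Bim1 binding indirectly, since Bim1 senses lattice conformation and nucleotide state. Reporting the dwell times as mutant values handles that, provided they are not later treated as wild-type estimates. Burial offers no reassurance about assembly, however, because internal residues can affect how readily tubulin straightens into the lattice.

Before booking the full series, run one short titration of the mutant on seeds at 30 °C in the imaging mix, including Bim1-GFP, from about 0.1 µM up to 0.9 µM, scoring growth speed and unseeded microtubules. If the original concentrations give clean, steady, distinct speeds, keep the sheet. If they nucleate freely, rewrite it around three lower concentrations that behave well. If no such window exists, stay with wild-type tubulin and collect more movies.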